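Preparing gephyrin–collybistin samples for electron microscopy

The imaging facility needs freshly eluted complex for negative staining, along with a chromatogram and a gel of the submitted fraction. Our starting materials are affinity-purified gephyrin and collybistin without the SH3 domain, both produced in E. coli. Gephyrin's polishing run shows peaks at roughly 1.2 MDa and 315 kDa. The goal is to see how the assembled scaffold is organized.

1. Take the 1.2 MDa gephyrin peak forward. Microscopists usually favor the smaller, uniform trimer, but in plain buffer it yields no complex to collect, even with SH3-free collybistin. Suppressed E-domain dimerization is the likely cause.
2. Redissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM). Brain lipids raise the yield from higher oligomers. They also bring trimers to about the level of lipid-free oligomers, which provides a fallback.
3. Combine both proteins and lipid at about 17 µM each. Hold on ice for 30 minutes for assembly, then pellet debris.
4. Fractionate on Superose 6 in reducing Tris (pH 7.5), 150 mM NaCl and 0.01% DDM. Collect the void, because the complex runs at an apparent size above 5 MDa.
5. Confirm both proteins by gel, and submit corresponding fractions from each protein run alone with micelles. Large particles on a grid could otherwise be mistaken for complex.
6. Check that the gephyrin pool still binds the receptor loop, which argues against denatured aggregate.
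7. Pilot each batch before booking the microscope, since experience with this recipe is limited. Give the facility no subunit count, because void elution cannot establish one.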